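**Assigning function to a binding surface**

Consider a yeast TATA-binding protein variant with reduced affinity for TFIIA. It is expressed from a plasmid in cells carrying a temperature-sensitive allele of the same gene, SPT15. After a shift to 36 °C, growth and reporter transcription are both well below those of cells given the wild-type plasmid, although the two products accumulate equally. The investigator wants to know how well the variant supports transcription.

These measurements may understate its ability, even at 36 °C. Inactivated host protein can persist and capture the partner, handicapping a weak binder far more than wild type. Repress the chromosomal gene with a doxycycline-controlled promoter, confirm depletion on a blot that separates the two products, and repeat both assays at 36 °C. Attribute only the remaining defect to the variant. For self-associating proteins, verify successful rescue too, as mixed assemblies may disguise faults. Findings vary among laboratories, so establish the effect by comparing both hosts.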